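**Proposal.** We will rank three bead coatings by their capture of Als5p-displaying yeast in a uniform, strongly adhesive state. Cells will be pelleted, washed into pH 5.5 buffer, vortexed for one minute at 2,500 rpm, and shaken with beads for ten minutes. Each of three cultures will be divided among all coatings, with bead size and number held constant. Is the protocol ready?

**Review.** Variation between cultures is the obvious concern, but every culture supplies every coating.

I also considered the vigorous treatment of living cells just before measurement. Preparation can leave its own signature, as when cartilage cells build up stress proteins during the digestion that releases them. For Als5p, merely pelleting and gently resuspending can increase initial adhesion around 1.7-fold, which is why adhesion in culture is measured on unspun cells grown in buffered medium.

That increase is an error only if the undisturbed state is the target. You specify a uniformly, strongly adhesive population, and washing followed by timed vortexing is an appropriate way to obtain one. Run the protocol as written, with the stated vortex speed and incubation time, and rank the coatings within each culture.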